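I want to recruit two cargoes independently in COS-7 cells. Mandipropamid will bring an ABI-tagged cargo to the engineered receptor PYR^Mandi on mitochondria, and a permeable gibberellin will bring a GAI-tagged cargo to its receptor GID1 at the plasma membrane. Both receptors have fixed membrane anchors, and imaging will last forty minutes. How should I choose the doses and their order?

One might fear the receptors wandering, but both are anchored. The subtler question is whether an altered component keeps its old function, as when a worm promoter mutant retains, for unknown reasons, a calcium response that a true null loses. For PYR^Mandi, that takes its parent ligand: the abscisic acid ester ABA-AM weakly activates it at 5 µM, even with the natural receptor PYL competing, and leaks under 10% at 200 nM. Mandipropamid doesn't detectably activate PYL.

Your second ligand is gibberellin, however, whose unrelated system is fully orthogonal to mandipropamid's. Use each ligand at its ordinary working dose for strong recruitment. Take a baseline image, then add them in whichever order suits your biological question.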